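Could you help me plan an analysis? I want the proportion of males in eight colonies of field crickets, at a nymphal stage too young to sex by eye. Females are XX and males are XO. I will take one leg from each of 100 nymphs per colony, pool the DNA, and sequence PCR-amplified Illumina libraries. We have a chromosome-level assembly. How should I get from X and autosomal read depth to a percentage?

The most useful addition to your plan is a set of known females. The standard calculation assumes that their X:autosome depth ratio is 1, and that can fail badly. In PCR-amplified Illumina libraries, XX larvae of the nematode *Strongyloides ratti* give roughly 0.7, probably through GC bias, which would be read as about 60% males. That figure rests on one dataset, results differ between labs, and it isn't established whether crickets behave similarly, so find out with your own protocol.

1. Take legs from some extra nymphs of the same stage. Freeze the legs and rear the donors separately until you can identify the females.
2. Make several libraries from the female legs alongside your pools, with the same extraction, kit and cycle number. Keep these controls even if you switch to PCR-free libraries.
3. Put equal amounts of DNA from each nymph into its pool, so that large individuals don't count extra.
4. Map and filter everything identically. Divide X depth by autosomal depth, calling the female average b and each pool's value R.
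5. In the females, also compare X and autosomal windows within bins of equal GC content. If a deficit disappears within bins, try b as your baseline, with GC correction as an alternative. If it remains, review the mapping and then work from the measured b.
6. Calculate the male fraction as 2(1 − R/b). This follows because females contribute a ratio of b and males b/2. Its practical accuracy isn't established, but the algebra holds for any cause of the deficit, provided the sexes share the bias and individuals contribute equal DNA.

Let the controls settle which number you report. If they sit near 1, use the ordinary 2(1 − R). If they fall short, try the adjusted estimate and give b alongside it.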